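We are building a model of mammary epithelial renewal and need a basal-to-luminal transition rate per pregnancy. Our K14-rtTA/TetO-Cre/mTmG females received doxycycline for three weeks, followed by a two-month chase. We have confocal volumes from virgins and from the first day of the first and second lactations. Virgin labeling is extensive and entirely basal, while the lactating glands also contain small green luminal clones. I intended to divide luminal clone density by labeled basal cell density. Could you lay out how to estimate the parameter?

That ratio would count every clone as a transition, yet the true rate could be zero. K14-rtTA/TetO-Cre can label luminal cells during pregnancy in the absence of doxycycline. Because momentary Cre activity is enough, neither your chase nor your virgin images protect you. The first two steps below matter most.

1. Establish the background. Breed females with all three transgenes, never expose them to doxycycline, and collect them on the first day of each lactation you analyzed. Support for this leak is sparse and its mechanism is unknown, so there is no rate you can borrow. Any additional driver needs its own controls.

2. Score all animals identically for luminal clones per epithelial volume, clone sizes and the labeled share of luminal cells. At each parity, calculate excess density = mean induced density − mean never-induced density. Its standard error is √(s₁²/n₁ + s₀²/n₀), where s is the standard deviation between mice and n is the number of mice in each group.

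3. Inspect the basal cells touching each clone. If none is green, recombination within the luminal lineage is more likely. Green neighbors are expected by chance in your heavily labeled basal layer.

4. Verify any excess, since a few luminal cells marked during the pulse could also produce it. Label the luminal compartment almost completely, for example with K8-rtTA, and follow its labeled fraction through pregnancies, scoring ducts and alveoli separately. Basal input should dilute the label, although in normal glands you should expect it to hold steady. If it drops, exclude expansion of luminal cells that escaped labeling.

5. Fit a transition rate only to an excess that survives these checks. Otherwise, let the lineages renew separately and use the upper confidence limit of the excess in a sensitivity analysis.

Until the controls are ready, describe the clones as probable doxycycline-independent luminal recombination. Conversion does occur after transplantation or luminal ablation, but those settings cannot supply a rate for normal pregnancy.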